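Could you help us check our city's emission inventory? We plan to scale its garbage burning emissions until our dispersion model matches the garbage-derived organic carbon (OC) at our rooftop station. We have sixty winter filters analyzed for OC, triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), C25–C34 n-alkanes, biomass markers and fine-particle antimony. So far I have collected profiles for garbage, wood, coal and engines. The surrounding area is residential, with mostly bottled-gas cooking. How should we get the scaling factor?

Add a bottled-gas profile to your base chemical mass balance before scaling anything. Natural gas is an acceptable substitute. Despite emitting little OC, gas can account for considerable PAHs, which your present sources would have to absorb. Garbage OC, and therefore your factor, could rise by roughly 50% with almost unchanged fit statistics. Including triphenylbenzene will not prevent this, because the other markers also steer the solution.

1. Fit triphenylbenzene, PAHs and odd and even alkanes jointly. Check collinearity, and find the controlling species in the modified pseudo-inverse normalized matrix.
2. Repeat with only gas removed, and compare every source. Treat overpredicted triphenylbenzene as a sign of misallocation, even if unapportioned OC falls.
3. Try other locally plausible garbage and biomass profiles, one per run.
4. Check qualitatively that triphenylbenzene tracks antimony. Moderate correlation is normal.
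5. Divide the base garbage OC by the dispersion model's garbage OC for the same days, then repeat with your sensitivity bounds.

That 50% is a loose guide from limited evidence, so rely on your paired runs to size the effect.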